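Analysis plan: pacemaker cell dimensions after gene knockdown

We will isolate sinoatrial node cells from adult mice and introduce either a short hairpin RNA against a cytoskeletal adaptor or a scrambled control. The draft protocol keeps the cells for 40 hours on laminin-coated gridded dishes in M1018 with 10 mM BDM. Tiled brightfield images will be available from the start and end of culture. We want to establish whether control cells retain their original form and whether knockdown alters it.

The culture drug will be chosen before knockdown work begins. Under the draft conditions, these cells become shorter and rounder by 40 hours, so deterioration in controls could obscure a knockdown effect. Our default will be 20 µM (S)-nitro-blebbistatin, which maintains length and spindle shape.

Reports on BDM conflict between laboratories. We will therefore allocate cells from each of three isolations to no drug, 10 mM BDM and the default, and score them at 0 and 40 hours.

Wide fields will be selected by random grid coordinates, because selection by eye favors the few cells that remain fresh-looking in BDM. The primary outcome will be 100 × elongated cells / all cells, with rounded cells in the denominator. Midline length will capture shortening, and cells per field will capture detachment.

BDM will be retained, with function confirmed, only if it preserves cells well and is no worse than the default. Decline in every arm will prompt a review of isolation, medium and doses. Otherwise, we will compare knockdown with control in (S)-nitro-blebbistatin, using the same outcomes paired by isolation.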